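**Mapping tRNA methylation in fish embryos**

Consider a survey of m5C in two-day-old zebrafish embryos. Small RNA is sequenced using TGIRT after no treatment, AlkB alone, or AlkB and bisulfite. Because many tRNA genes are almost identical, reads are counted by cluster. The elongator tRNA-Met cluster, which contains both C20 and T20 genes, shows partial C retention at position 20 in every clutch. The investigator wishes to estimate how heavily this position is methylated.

Members encoding U can create this signal themselves. A modified U20, probably acp3U, withstands AlkB and frequently reads as C after TGIRT. Treating these members as mere dilution therefore exaggerates a likely artefact.

Distinguish members by bases other than position 20. From AlkB-only reads, obtain the C-encoding share, f, and the fraction of U-encoding reads showing C, e. Accept m5C only when bisulfite retention clearly surpasses (1−f)·e or remains in independently identified C20 transcripts. Otherwise, withhold the call and attribute the signal to probable misincorporation at modified uridine.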